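Does a cell that displays the badge of a state have to be in that state? When rat fat stromal cells are reprogrammed toward myelin-forming cells, the surface marker O4 seems to announce success. Yet a single factor, Sox10, switches it on without completing the conversion, so investigators need a second marker together with branched shape. An intervention can separate an indicator from the condition it ordinarily reports.

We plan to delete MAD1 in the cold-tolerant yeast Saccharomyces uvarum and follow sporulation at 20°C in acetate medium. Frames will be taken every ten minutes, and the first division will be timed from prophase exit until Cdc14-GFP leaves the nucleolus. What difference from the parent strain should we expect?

This plan also trusts an indicator after altering the cell that produces it. If the indicator now appears in an earlier state, unfinished cells are counted as finished. The deletion corresponds to Sox10, Cdc14 release to O4, and anaphase I to conversion. The mutant may therefore look faster than it is.

The analogy cannot say which deletions do this. In S. cerevisiae, mad1Δ and mad2Δ often release Cdc14 even before kinetochores split at metaphase I, whereas mad3Δ does not. The reason is unknown. Those two mutants also approach metaphase slowly and then leave it early, so even a correct total could hide two changes.

To learn whether S. uvarum behaves likewise, compare release with splitting cell by cell. For the timing itself, use Rec8-GFP together with red kinetochores, in strains without Cdc14-GFP. Mark kinetochore reclustering, splitting, and the abrupt loss of bulk Rec8, confirming that the last accompanies poleward movement. Call that loss anaphase I, and report the two intervals individually.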